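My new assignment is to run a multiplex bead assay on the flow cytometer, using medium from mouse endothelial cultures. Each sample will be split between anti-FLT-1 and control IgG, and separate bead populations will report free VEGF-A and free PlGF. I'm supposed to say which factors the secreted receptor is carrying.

My beads will miss any pool that the antibody fails to free. On preloaded mouse FLT-1-Fc plates, AF471 brings VEGF-A signal down while PlGF-2 signal stays put. That could be receptor binding or mere plate sticking, but either way I can't assume release here.

So I'll preload each factor in FLT-1-Fc and Fc-only wells, keep it present during antibody or isotype treatment, then wash and compare Fc-subtracted signals. Unless my working dose removes most of a factor, I'll call its flat bead reading inconclusive and try knockdown or a complex assay.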